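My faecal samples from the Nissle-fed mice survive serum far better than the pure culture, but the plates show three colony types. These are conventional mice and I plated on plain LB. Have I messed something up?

Probably only the choice of plate. Plain LB grows plenty of organisms from conventional mice, so you're almost certainly counting Nissle together with resident flora. Some of those, particularly enterococci and staphylococci, naturally resist complement. Faecal material can also consume complement, so these counts can't yet tell you whether Nissle itself has changed.

Keep the plates, and streak each colony type on MacConkey beside your Nissle stock. That suppresses most Gram-positives, but resident E. coli can look identical, so confirm several colonies with a Nissle-specific PCR, such as the one for its cryptic plasmids pMUT1 and pMUT2.

Next time, plate on the appropriate antibiotic if your strain carries a marker, and check that faeces from unfed mice give no growth. Without one, use MacConkey and PCR a sample of colonies from both time points, since serum changes the proportions. Homogenise the pellets in PBS, spin briefly at about 100 g to remove debris, then wash the cells and match the bacterial load to your pure culture. Assay promptly, since regrowth may erase their gut-adapted state. Include heat-inactivated serum for each sample.

Part of the difference may be real, because E. coli grown in LB can be much more serum-sensitive than cells straight from the gut. Run Nissle grown in M9 with 0.4% glucose alongside your LB culture. It may be the closer match to faecal cells, though that's uncertain in mice with normal flora.

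The most useful extra control is LB-grown Nissle spiked into faeces from unfed mice and processed identically. If it survives just as well, the faecal background could explain the effect. If only the gut-passaged Nissle does, regrow confirmed isolates in LB and retest them to see whether the difference was temporary. Even if it was, judge safety on the higher survival.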